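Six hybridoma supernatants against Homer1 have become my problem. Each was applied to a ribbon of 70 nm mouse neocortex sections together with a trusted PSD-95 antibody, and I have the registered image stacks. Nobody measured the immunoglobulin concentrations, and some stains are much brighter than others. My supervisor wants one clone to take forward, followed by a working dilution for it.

Could I just pick whichever finds the most synapses? That might only reward the richest supernatant. For a good antibody, diluting about a hundredfold can lower detected density two- to eightfold, yet leave the proportion of puncta at synapses nearly unchanged, because puncta are lost everywhere together. That proportion is my fairer comparison.

This assumes normalized, size-filtered detection, so a fixed brightness cutoff won't do. I'll z-score each image channel and turn the scores into probabilities with the standard normal cumulative distribution. After multiplying over 0.2 × 0.2 µm and requiring two neighboring sections, I'll combine the channels within 0.2 µm. One visually checked threshold, initially 0.9, will apply to every clone.

Then I'll rank by detected synapses divided by Homer1 puncta, letting synapses per µm³ settle ties. Anything far above one synapse per µm³ suggests nonspecific binding, so I'd dilute and retest it.

Finally, I'll titrate the winner and choose a dilution that retains its density. That also tests whether its proportion really holds steady, since the evidence is slim and may not extend to poor antibodies.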